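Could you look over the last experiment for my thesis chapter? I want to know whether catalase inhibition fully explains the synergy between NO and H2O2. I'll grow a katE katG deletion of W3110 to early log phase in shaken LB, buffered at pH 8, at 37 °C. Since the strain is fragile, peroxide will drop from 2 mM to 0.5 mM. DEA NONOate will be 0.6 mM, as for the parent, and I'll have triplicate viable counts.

Your peroxide has been adjusted for the mutant, but your donor is still at the parent's dose. Without catalase, cells at this peroxide level are sensitized by 0.06 mM DEA NONOate and not by 0.6 mM, for reasons nobody has settled. Your design would make catalase look like the whole explanation when a second pathway exists.

First, verify that 0.5 mM H2O2 stalls your strain without reducing viability. Then cross peroxide or no peroxide with 0, 0.06 and 0.6 mM donor, added once, and sample after 45 minutes. The working donor range is 0.06–0.15 mM, but titrate on survival because gas loss from your flasks affects exposure.

Score synergy wherever the combined surviving fraction is lower than the product of the single-agent fractions by more than your triplicates vary. To check the route, delete fre in the mutant. Losing this flavin reductase nearly eliminates the low-dose effect.

Should neither dose work, vary both agents and the sampling time before writing "no detectable sensitization." Should only the low dose work, build the chapter on that dose.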